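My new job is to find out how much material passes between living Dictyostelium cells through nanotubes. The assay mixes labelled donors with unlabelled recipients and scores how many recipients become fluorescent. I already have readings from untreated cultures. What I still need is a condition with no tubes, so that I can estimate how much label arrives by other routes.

I cannot assume that losing F-actin means losing tubes. In this amoeba, 10 µM latrunculin B makes them about 25 times more common, perhaps supported by microtubules, and they also form in 5 µM latrunculin A. Subtracting either condition could erase real transfer.

I will use 50 µM cytochalasin D, kept present throughout. Since the evidence is limited, I will count tubes live in vehicle, cytochalasin, latrunculin B and both drugs, with DMSO matched. If latrunculin gives plenty and both cytochalasin conditions give essentially none, I will report vehicle minus cytochalasin as cytochalasin-sensitive transfer.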